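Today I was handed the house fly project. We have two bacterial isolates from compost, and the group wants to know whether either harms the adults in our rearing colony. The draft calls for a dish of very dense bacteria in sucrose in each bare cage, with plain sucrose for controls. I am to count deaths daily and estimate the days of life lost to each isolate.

Ordinarily I would use that single dish to guarantee ingestion, but then only my controls would have clean liquid. I could end up blaming bacteria for deaths that water would have prevented. In mosquitoes, this penalty can be several times larger with a mild strain than an aggressive one, so I cannot assume it cancels between isolates. I do not know whether house flies respond alike.

I will split one batch of flies so that each treatment, controls included, runs with and without a separate sterile water feeder, refreshed daily. Exposed cages will get no clean sugar. If cages are scarce, the watered ones take priority.

I will plate guts from spare cages in both conditions after a day or two, and again later. A survival gain at similar loads would suggest water stress, while falling loads could mean lower intake or clearance. Finally, I will subtract each unwatered median from its watered counterpart, test the isolate-by-water interaction allowing for cage and batch, and report each condition separately.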